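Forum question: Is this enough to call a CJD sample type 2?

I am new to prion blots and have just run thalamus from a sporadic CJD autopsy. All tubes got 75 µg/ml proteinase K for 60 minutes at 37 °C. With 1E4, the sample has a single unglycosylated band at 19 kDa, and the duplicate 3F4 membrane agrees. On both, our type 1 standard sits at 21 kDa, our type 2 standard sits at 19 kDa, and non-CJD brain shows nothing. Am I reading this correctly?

Best answer: Yes, that is type 2.

Whenever someone mentions 1E4 and 19 kDa together, I look at how much protease they used. After only 5–10 µg/ml, this antibody can pick up a band of that size in type 1 brain, with the expected 21 kDa band dominating only beyond roughly 25 µg/ml. Abnormal PrP that is mostly protease-sensitive can also give the lower band before fading away. A lightly digested sample therefore cannot be typed.

Your tubes got 75 µg/ml, well past that range. The standards show that the digestion worked in your hands, because type 1 is where it belongs and the negative brain has cleared. Your fragment has survived a proper digest, and 3F4 sees it too, just as expected for type 2.

Go ahead and apply the normal size rule. Enter the thalamus sample as PrP^Sc type 2, list both antibodies and the digestion conditions, and file the images with the standards in view. With no accompanying unglycosylated band at 21 kDa, these blots give you no reason to suggest a mixture or repeat the run.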